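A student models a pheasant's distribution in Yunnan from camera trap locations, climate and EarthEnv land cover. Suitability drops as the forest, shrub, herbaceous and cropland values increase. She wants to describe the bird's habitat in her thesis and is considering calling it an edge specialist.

**What else could make every curve fall?**

The values reflect agreement among source maps as well as cover. Disputed pixels score modestly in every class, so birds living there appear to avoid them all.

**What should she check first?**

She should map each pixel's highest score across all land classes, excluding open water, beside suitability, and compare that maximum at presences and background points.

**If suitable sites have low maxima, is "edge specialist" justified?**

No. Mosaics, vegetation fitting no class and mapping errors look alike until checked against fieldwork or independent, finer imagery.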